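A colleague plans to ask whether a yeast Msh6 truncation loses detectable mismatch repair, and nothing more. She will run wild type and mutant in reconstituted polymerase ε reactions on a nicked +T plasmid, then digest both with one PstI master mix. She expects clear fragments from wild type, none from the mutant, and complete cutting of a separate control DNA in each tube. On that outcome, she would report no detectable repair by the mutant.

The plan is sound. PstI can break unrepaired +T DNA when the insertion-bearing strand is nicked near the mispair, so anyone claiming weak repair from a faint band should prefer a CC substrate and run a control lacking only polymerase. That effect, however, can only add fragments. Her conclusion would rest on their absence, with the control DNA showing that the digest worked, so extra cleavage could not have produced it. She should proceed as planned and, given an empty product lane, report that the mutant has no detectable repair.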